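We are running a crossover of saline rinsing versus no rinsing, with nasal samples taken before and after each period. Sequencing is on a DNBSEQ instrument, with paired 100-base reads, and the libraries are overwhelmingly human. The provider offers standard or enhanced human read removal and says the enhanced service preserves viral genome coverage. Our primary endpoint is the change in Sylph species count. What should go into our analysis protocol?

Write the host filter into the endpoint's definition, and prespecify two versions. Bowtie2 in very-sensitive-local mode with unpaired mates can leave only about a third of the nasal species otherwise detected, which could dwarf any effect of rinsing. Viral coverage and overall composition can remain almost untouched meanwhile. Using participants as their own controls will not rescue you if rinsing acts on the rare species that the filter hides.

1. Ask for unfiltered reads and the provider's exact commands. Hold the reads in controlled storage.
2. Build a default end-to-end Bowtie2 dataset and a `--very-sensitive-local` dataset with mates aligned separately. Use T2T-CHM13 for both, and retain pairs only when neither mate maps. Switching to GRCh38 should not be expected to prevent the drop.
3. Apply identical Sylph settings, then tabulate 1 − (sensitive count / default count), Shannon diversity and evenness for every specimen. Do this before unblinding. The expected loss has a narrow evidence base, and your own value shows how heavily the endpoint depends on processing.
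4. List species that decline consistently, using a mixed model with filter fixed and specimen random.
5. Review average nucleotide identity for several retained species of differing GC content. As a rough guide, downward shifts indicate removed bacterial reads and upward shifts indicate removed human interference.
6. Trace important disappearances by aligning excluded reads to both candidate genomes. Complete, widely distributed bacterial alignments support genuine loss. Stronger human alignments support a mistaken detection.
7. Estimate the rinsing effect separately in each dataset, never mixing filters between periods. Report both estimates and say whether they agree, since neither dataset is a proven standard.
8. Submit the sensitive files to the repository. Lighter filtering can leave revealing human sequence, though a clean recheck with the same settings cannot certify anonymity.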